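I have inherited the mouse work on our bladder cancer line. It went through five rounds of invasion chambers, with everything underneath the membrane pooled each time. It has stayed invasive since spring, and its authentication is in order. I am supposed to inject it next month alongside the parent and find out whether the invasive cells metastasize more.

I need a heritable marker for the selected cells first, so I can compare their fraction in the syringe with their fraction in every tumor and metastasis. Lasting invasiveness and authentication don't prove purity. Plenty of parental-like cells could remain and build almost every lesion.

I'll try DNA content, backed by a copy-number difference, or barcode characterized clones if nothing separates them. I'll save injection-day cells and unfixed lesions, and count only human tumor nuclei. Whichever population I recover gets the credit.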